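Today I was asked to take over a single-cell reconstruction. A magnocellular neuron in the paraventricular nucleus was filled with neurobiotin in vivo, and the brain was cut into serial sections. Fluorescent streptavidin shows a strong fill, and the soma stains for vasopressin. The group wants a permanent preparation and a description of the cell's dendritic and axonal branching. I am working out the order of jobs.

The decision that matters most is when I name things. These neurons can give off several axon-like processes, even from one spot. If I stop at the first, the others will swell my dendrite count and their targets will go unreported.

First I must finish the fluorescence imaging, covering vasopressin and, on possible axons, vesicular glutamate transporter 2 (vGluT2). Streptavidin already occupies the tracer, so those sections need biotinylated peroxidase alone at 1:100 overnight, then an hour in complete avidin-biotin complex, then diaminobenzidine. Treating sections alike should keep shrinkage even.

Next I will inventory every process on the soma and proximal dendrites at 100×, checking adjacent sections, and follow each to its tip.

Only then can I sort them. Main axons, possibly two, are beaded and sweep laterally past the fornix before heading for the median eminence. Their branches are collaterals, however near the soma. Additional axon-like processes start independently and show vGluT2, a long course at constant diameter, or profuse thin beaded branches. Beads alone prove little, so short, finely beaded dendritic offshoots get their own color and no verdict.

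I will screen alternate sections outward until label ends, then develop those between, allowing for well over a millimeter rostrocaudally. The search must cover the route beside the third ventricle toward the suprachiasmatic nucleus, plus the preoptic area, amygdala and lateral habenula. Where a fiber fades at the stria medullaris, fornix or internal capsule, I will look along the tract and in its targets, drawing any gap as an inferred connection.

To establish ownership, I want continuous tubes, since endogenous biotin makes dots. I also want through-focus photographs of every origin, since tracer can enter a touching neuron's process.

Finally, I will give minimum origin and branch-point counts per class, with and without ambiguous processes. The evidence is sparse and lacks confirmed initial segments, so I will write "axon-like" and accept one axon if that is all I find.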